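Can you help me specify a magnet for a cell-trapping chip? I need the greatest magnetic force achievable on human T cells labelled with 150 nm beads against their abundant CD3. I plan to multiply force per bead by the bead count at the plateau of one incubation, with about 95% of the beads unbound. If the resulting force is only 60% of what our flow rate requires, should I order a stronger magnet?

Establish the attainable bead count first. With 150 nm HMX beads, T cells can plateau at a third to a half of it despite spare beads. If yours do likewise, your force estimate is equally low.

Pellet the cells, add fresh beads and incubate for 30 minutes at 4 °C, repeating until loading is flat even at a higher dose. Subtract identically treated antigen-negative controls. Recalculate force from that count, then test trapping and viability, since effects of repeated loading on both are unestablished. Order the stronger magnet only if trapping still falls short.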